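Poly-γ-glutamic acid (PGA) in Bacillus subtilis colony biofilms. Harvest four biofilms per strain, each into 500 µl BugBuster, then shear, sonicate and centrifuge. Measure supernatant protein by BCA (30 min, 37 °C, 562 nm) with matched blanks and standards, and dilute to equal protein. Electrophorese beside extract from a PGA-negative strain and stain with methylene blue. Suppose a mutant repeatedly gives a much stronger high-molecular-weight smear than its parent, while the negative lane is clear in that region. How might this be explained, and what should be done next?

The mutant most likely accumulates more high-molecular-weight PGA than its parent, through increased synthesis or reduced breakdown. The next steps are to complement the mutation and to delete a PGA synthase gene, such as pgsB, in the mutant. Complementation should restore the parental level, and the deletion should abolish the smear.

Methylene blue binds polyanions, and PGA runs as a smear because its chains vary in length. The clear negative lane supports that identification, while equal protein loading makes the comparison one of PGA relative to extracted protein.

Since PGA is an amino acid polymer, might it distort the BCA values? Colour at 37 °C comes largely from cysteine, tyrosine and tryptophan, with a contribution from the ordinary peptide backbone. PGA lacks those residues and is γ-linked, so it should react weakly. Any added colour would also cause the mutant to be underloaded, reducing the difference. Suppression by copper binding would have to cut the reading severalfold, which is implausible for a sample diluted into reagent with excess copper, and would itself require the mutant to contain much more PGA. The normalisation is adequate for a difference this large.

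To find the mechanism, compare pgsB operon expression by RT-qPCR or a promoter reporter. Increased expression would point to regulation, with the DegS–DegU pathway a leading candidate. Unchanged expression would direct attention to glutamate supply, synthase activity or reduced degradation by PgdS and Ggt.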